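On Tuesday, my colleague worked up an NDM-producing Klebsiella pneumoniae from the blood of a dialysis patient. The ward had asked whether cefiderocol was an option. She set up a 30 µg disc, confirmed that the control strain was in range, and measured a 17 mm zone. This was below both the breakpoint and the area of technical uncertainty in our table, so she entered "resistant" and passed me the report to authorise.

The detail that matters is NDM. In Klebsiella carrying this enzyme, even zones below the uncertain range often belong to cefiderocol-susceptible isolates, probably in part because agar composition affects the drug's iron-dependent uptake. A passing control does not exclude this error.

She should change the entry to pending, telephone the ward, and run microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. A minimum inhibitory concentration of ≤2 mg/L means susceptible and anything higher means resistant, subject to our current table. True resistance does occur, so neither category should be released on this zone alone.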